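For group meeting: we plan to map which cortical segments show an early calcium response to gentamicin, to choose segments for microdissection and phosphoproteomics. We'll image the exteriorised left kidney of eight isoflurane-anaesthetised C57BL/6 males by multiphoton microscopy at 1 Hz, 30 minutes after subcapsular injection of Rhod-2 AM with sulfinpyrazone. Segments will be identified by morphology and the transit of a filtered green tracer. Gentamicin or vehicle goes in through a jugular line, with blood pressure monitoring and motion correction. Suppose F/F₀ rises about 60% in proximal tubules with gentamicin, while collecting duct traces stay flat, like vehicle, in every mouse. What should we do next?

The tempting step would be to dissect proximal tubules as the responders and treat collecting ducts as an unresponsive comparison. The proximal half of that looks reasonable. Gentamicin is filtered and binds avidly to the brush border, while vehicle, pressure monitoring and motion correction make an injection or movement artefact unlikely. Rhod-2 accumulates in mitochondria, so the rise may be partly mitochondrial, but that would still make the segment worth sampling.

Could we have missed the drug's arrival downstream? Filtrate reaches the collecting ducts within minutes, and our tracer shows that transit directly, so a recording that extends beyond it should suffice. Misidentification is also unlikely to explain the contrast, because morphology and late tracer arrival separate distal segments from proximal ones well.

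The harder question is whether the collecting ducts could have reported a rise at all. Subcapsular Rhod-2 AM must reach each cell, be cleaved and be retained, and segments differ in esterase activity, transporters and mitochondrial content. Proximal tubules could load well while ducts hold little working dye. Sulfinpyrazone limits efflux but cannot ensure uptake. Dividing by F₀ then hides the problem, since background fluorescence gives a perfectly respectable flat trace. Matching vehicle doesn't help, and neither does agreement across eight mice, because a loading bias would repeat in each. Nothing in our plan shows that the indicator responds in those cells, so we risk choosing segments by where the dye works.

Before committing tissue to phosphoproteomics, we'll load a few mice identically and finish each recording with locally applied ionomycin, checking that identified collecting ducts brighten clearly above background at the same depth and settings. If they do, the flat gentamicin traces support a real lack of detectable early response. If they don't, those ducts remain unmeasured and cannot serve as our negative comparison. We would be fairly confident in selecting proximal tubules, but the collecting duct call waits for that test.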